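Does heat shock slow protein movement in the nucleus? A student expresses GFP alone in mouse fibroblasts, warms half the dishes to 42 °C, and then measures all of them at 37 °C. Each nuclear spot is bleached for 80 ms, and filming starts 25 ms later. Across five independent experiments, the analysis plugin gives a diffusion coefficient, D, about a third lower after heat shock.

**1. Why might most of the GFP be moving as fast as ever?**

Heat shock might have put a few percent into a slow pool. Fast molecules exchange during the bleach while slow ones stay and darken, so the slow ones weigh heavily in recovery and lower a one-component D. Evidence for such pools of free GFP is mixed across labs, so the student must check these fibroblasts.

**2. What should be fitted first?**

She should fit one component per condition, simulating diffusion inside the closed nuclear outline through the 80 ms bleach and 25 ms gap. Assuming an instantaneous bleach would itself lower D. She tunes the bleaching rate to the first post-bleach profile, fits through the tail, and averages residuals across nuclei.

**3. When is a second pool justified, and what is then compared?**

It is justified only if it removes a repeatable mismatch, often a slight early one. She can start from 50 µm²/s, 1 µm²/s and a 5% slow fraction, then vary those guesses. She compares fast D and slow fraction separately, resampling experiments for intervals. A larger fraction alone does not show general slowing.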